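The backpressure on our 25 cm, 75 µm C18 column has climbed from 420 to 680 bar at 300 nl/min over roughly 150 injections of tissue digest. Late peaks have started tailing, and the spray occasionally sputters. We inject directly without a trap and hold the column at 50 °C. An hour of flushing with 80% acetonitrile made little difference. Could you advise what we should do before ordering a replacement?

The likeliest cause is a column inlet fouled with particles, lipids and undigested protein, which acetonitrile alone clears poorly. A partly blocked emitter comes next and would explain the sputtering, followed by a restriction upstream. I'd work in this order.

1. Locate the restriction. Record the pressure at a fixed flow, solvent composition and temperature, then repeat without the emitter, if separate, and without the column. Depressurise before opening fittings. The emitter and lines should normally contribute no more than a few tens of bar, so replace any piece adding much more.

2. Inspect the emitter under magnification and replace it if chipped or crusted. Remake the connections, since dead volume causes tailing, and check the voltage contact. If you see bubbles, purge the pumps with fresh, degassed solvents.

3. If the column is responsible, wash it with 50:50 isopropanol and acetonitrile containing 0.1% formic acid for two to three hours at 50 °C, directed away from the mass spectrometer. Start at 100 nl/min because isopropanol is viscous. Follow with two blank gradients and re-equilibrate before comparing pressures.

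4. If pressure stays high and the column is bare fused silica without an inlet frit, cleave 5 to 10 mm from the inlet. This often removes the plug with little loss of resolution. Don't cut a column with integrated fittings, and backflush only if the manufacturer permits it, as an unfritted bed can unpack.

5. Run your usual QC digest. Keep the column if pressure returns to within roughly 15% of the original and peak widths and identifications recover. If late peaks still tail, replace it, since 150 direct tissue injections is a respectable life. Hold precious samples until QC passes.

To make the next column last, spin digests at 16,000 g for 10 minutes and transfer only the upper liquid, keep loads at or below 1 µg, and remove lipids from fatty tissues before digestion. A trap column also provides a cheaper part to sacrifice.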